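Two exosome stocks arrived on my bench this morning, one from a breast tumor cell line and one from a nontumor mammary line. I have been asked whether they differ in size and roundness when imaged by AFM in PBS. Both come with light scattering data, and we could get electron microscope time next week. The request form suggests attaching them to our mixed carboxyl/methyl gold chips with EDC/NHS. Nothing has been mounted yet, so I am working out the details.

Every height in these images will come from an exosome that met a surface, stuck, deformed and survived rinsing. The surface is thus my biggest decision. On the suggested chips, hydrophobic contact and short amide links probably drag membranes down. Tumor exosomes, thought to be softer, may flatten more, giving me a shape difference that depends on the chip. Sizes can also drop by about half, possibly from rupture or selective capture, which is beyond any volume correction.

Although I would have guessed that a polycation spreads membranes more, poly-L-lysine with glutaraldehyde tends to keep more exosomes and leave them taller. Both stocks will go on that.

Newly cleaved mica gets 100–200 µL of 0.01% (w/v) poly-L-lysine for half an hour. Next comes 100–200 µL of 0.2% glutaraldehyde in water for half an hour, and finally about 15 µL of exosomes, in buffer free of amines, for another half hour. I will rinse generously with PBS, pH 7.2, after all three. The samples stay submerged and get scanned within a day, in tapping mode with a lever of roughly 0.1 N/m.

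For around 100 exosomes per line, I will log height H and width at half height W. Given tip radius r and half-angle θ, I get D = W cos θ − 2r(1 − sin θ), provided the particle is rounded and much taller than r. Its size in suspension is then approximately (D²H)^(1/3).

Each line needs its own plot of H/D against that size. A negative slope will reveal greater flattening of big exosomes, which small round survivors could mask in an average. I will then compare sizes with the scattering data, which overweight large particles, and with electron microscopy. Nearly empty fields lacking big exosomes would imply loss or biased capture, and broad particles of normal height would imply aggregation. Failed checks mean trying another surface and letting the independent sizes decide.

The case for mica is still slim, and PEG or all-carboxyl layers might perform differently. My report will give immobilized shapes, with H/D around 0.6–0.7 being unremarkable.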